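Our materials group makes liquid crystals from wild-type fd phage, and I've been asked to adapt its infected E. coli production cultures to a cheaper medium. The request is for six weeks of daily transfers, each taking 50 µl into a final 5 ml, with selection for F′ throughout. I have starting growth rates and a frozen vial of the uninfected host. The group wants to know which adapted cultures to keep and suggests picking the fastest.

My fastest culture might make no fd at all. Like its relative M13, it could be lost through phage-free daughters while F′ stays put.

I'll try adding 50 µl of hundredfold-diluted uninfected host at every transfer, grown anew from the vial and density-matched before dilution. That provides about 1% fresh cells to infect. I can't assume this suits fd, so I'll also pilot zero and 10%, keeping the smallest addition that works.

I'll spot filtrates on susceptible host overlays every five passages and again before choosing. Only cultures still releasing phage qualify.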